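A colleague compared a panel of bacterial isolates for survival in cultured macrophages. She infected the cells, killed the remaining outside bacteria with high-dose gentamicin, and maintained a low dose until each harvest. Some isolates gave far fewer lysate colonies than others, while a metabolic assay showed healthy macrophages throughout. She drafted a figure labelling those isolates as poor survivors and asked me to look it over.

Dividing the final count by the starting count, as she did, is the usual choice. However, bacteria that leave macrophages alive die in the gentamicin and are scored as cleared. Her viability assay cannot exclude this, because scattered dying cells can eject bacteria while the well as a whole looks normal. Sustained for a day, unequal release could shift counts severalfold.

I recommended repeating the experiment as follows.

1. After the high dose, wash, lyse and plate baseline wells to obtain L0 for each isolate.
2. Hold separate wells in low-dose gentamicin for each time point.
3. Two hours before harvest, wash at least twice and add antibiotic-free medium. Plate the last wash to detect leftover bacteria. Never omit the antibiotic overnight.
4. Collect all the supernatant before any further washing. Plate it, concentrating by centrifugation if needed, to obtain the released count per well, S.
5. Lyse and plate that well's cells to obtain L.

She must also establish that each isolate does not multiply in her medium during the interval, since that would inflate S. Optical density can miss the first divisions, so she should plate incubated macrophage-free supernatant at intervals or watch it under a microscope. If bacteria multiply, she should shorten the interval and confirm that release remains detectable.

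The figure should rank retention, L/L0, with release, S/(S+L), and total recovery, (S+L)/L0, alongside. Low retention with little release fits clearance. With substantial release, her label is unsupported. An unchanged order after adding S is no reassurance, because bacteria released earlier are already dead. Estimating cumulative loss takes several intervals, and live imaging helps separate ejection from cell detachment.

Evidence on release rates is limited to a few isolates in one cell line and may not extend to tissue. If her isolates show low, similar release throughout, her original ranking stands.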